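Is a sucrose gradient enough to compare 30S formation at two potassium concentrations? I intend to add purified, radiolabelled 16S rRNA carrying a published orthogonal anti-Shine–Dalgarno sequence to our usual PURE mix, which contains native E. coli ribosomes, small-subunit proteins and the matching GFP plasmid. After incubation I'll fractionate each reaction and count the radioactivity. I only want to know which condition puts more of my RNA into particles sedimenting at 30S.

Yes. These mixtures need extra care when reporter expression is the evidence for new subunits. Labs differ on how much wild-type ribosomes translate an orthogonal message in PURE, from nothing detectable to about a tenth of normal output, so that kind of assay starts with a leak test.

Your measurement follows a label already on the engineered RNA. Whatever GFP the native ribosomes make, it adds no counts. Run the gradients as planned, divide the counts in the 30S peak by the total recovered, and choose the potassium concentration giving the larger fraction.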